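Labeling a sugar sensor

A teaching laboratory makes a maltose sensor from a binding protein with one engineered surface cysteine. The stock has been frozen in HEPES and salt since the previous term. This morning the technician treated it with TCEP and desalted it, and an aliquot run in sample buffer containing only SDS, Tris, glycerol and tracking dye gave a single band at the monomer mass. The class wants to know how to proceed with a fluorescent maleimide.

Proceed with ordinary maleimide labeling, using TCEP as the reductant. Difficulty arises when an engineered cysteine remains locked in a disulfide dimer after treatment. Some such dimers resist TCEP and need about 10 mM DTT, and forcing the labeling overnight can then put dye on lysines while leaving a probe that still binds.

Here the sample buffer contained no reducing agent, so any surviving disulfide dimer would have appeared at twice the monomer mass. There was only monomer. The existing treatment is therefore adequate, and switching to DTT would merely add a competing thiol that must be removed.

Use the desalted protein promptly, since free cysteines can reoxidize. Add a fivefold molar excess of dye near pH 7.4 and incubate for two hours at room temperature, protected from light. Remove free dye on a desalting column. Measure dye and protein concentrations, correcting the protein reading for dye absorbance, and expect a ratio near one. After the usual characterization of the conjugate, the class can titrate it with maltose.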